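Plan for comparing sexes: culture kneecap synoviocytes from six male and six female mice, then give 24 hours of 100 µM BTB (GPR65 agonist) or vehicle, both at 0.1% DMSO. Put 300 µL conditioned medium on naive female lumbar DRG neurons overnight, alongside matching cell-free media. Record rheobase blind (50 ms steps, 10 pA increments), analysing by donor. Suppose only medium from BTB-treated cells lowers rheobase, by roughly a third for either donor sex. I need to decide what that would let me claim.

The first thing to consider is whether something other than a synoviocyte product could lower rheobase. DMSO can affect both secretion and excitability, but it is at 0.1% in both arms. To explain your result, it would have to cut rheobase by a third in one arm while doing nothing in the other, so I would set it aside.

BTB also travels with the medium and could act directly on the DRG cultures overnight. Your matching cell-free BTB medium tests that, and in the outcome you describe it has no effect. Carryover alone therefore fails as an explanation. Residual BTB could conceivably cooperate with something the cells release anyway, but that requires two individually inactive ingredients to produce a substantial effect together. A change in what the synoviocytes release is the simpler reading.

The attribution to GPR65 is less secure. At 100 µM, a small molecule could plausibly have other targets, and nothing here tests receptor dependence. That leaves the BTB effect intact, but naming the receptor as its cause would take something like loss of the effect with GPR65-deficient synoviocytes.

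You could claim that BTB-treated synoviocytes from both male and female mice produce conditioned medium that increases the excitability of naive female DRG neurons, lowering rheobase by roughly a third, most likely through released mediators. Keeping the recipient sex constant makes this a fair comparison of donor sex, and the effect is clearly not confined to either. Describe the responses as similar in size and give the confidence interval for the sex-by-treatment interaction, since six donors per sex could leave a modest difference undetected. The claim concerns female neurons in culture, so it would not yet extend to male neurons or joint pain in the animal.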